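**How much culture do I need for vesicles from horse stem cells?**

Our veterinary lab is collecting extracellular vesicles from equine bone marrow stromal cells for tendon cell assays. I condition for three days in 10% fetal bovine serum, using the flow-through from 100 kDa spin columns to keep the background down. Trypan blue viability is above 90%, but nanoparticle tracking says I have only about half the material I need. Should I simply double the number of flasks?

Serum that has crossed a 100 kDa membrane has lost most of its protein and a sizeable share of its growth factor activity along with its vesicles. Stem cells can divide more slowly in it, even at 10%, and so give you less material. Trypan blue only tells you that their membranes are intact.

Before adding flasks, seed equal numbers of cells in your current medium and in 10% untreated serum, and count them on day three. Some cultures cope with filtered serum, so this is worth knowing. Alongside that, try serum treated with polyethylene glycol (PEG), which would be my starting choice. It ends up similarly low in particles but keeps around half its protein.

1. Dissolve PEG 6000 to 50% w/v and sterilize it.
2. Stir 12.5 mL into 50 mL of serum to reach 10%. For another target c, multiply the serum volume by c/(50 − c).
3. Refrigerate at 4°C overnight.
4. Spin for 30 minutes at 1,500 × g and throw away the pellet.
5. Sterile-filter the supernatant and use it at 5%. This carries in up to 0.5% PEG and equals 4% original serum, so its growth reference is 4% untreated serum.
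6. With each new lot, calculate percent particle removal over percent protein loss, adjusted for dilution. Expect roughly two. If clearance falls short, use the least PEG between 10% and 16% that works, as extra PEG sacrifices protein.
7. Run cell-free medium through your entire isolation. Subtract its count from your sample's to estimate yield, and divide your sample's count by it to judge purity. Calculate your flask number from that yield.

This recipe rests on little evidence, so your own growth check decides whether it suits horse cells. Residual PEG's effects on vesicles are also unknown, so give your tendon cells both cell-free and PEG-only controls. If you cannot have PEG, dilute serum to 25% and ultracentrifuge at 120,000 × g for 18 hours, accepting more bovine background.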